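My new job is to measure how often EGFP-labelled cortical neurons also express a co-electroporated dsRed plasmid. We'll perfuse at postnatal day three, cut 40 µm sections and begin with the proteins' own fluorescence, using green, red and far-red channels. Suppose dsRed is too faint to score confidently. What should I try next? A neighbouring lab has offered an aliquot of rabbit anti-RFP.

Amplifying with the antibody is the natural move, but it changes what I'm measuring, from the molecule itself to whatever a reagent sticks to. More positives after such a switch can mean better sensitivity or poorer selectivity, and the count alone can't tell me which.

If this aliquot binds EGFP, green neurons without any dsRed will light up. I'd believe I had recovered dim co-expressing cells, and overstate the overlap.

Some rabbit anti-RFP antibodies are known to recognise EGFP. The error runs one way, with EGFP-only cells becoming double-positive and dsRed-only cells staying red-only. I don't know whether this one does it, or how strongly in sections, so even a jump to nearly 100% wouldn't demonstrate co-expression.

I'll use a far-red secondary, since a red one would be indistinguishable from native dsRed. That lets me compare both signals in each cell. Antibody-only cells could still contain dim dsRed, though, so I also need EGFP-only and dsRed-only sections processed identically. If the EGFP-only neurons show far-red signal that goes away without anti-RFP, I'll replace the antibody and test again. I'll count once they score negative and the dsRed-only neurons remain visible.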